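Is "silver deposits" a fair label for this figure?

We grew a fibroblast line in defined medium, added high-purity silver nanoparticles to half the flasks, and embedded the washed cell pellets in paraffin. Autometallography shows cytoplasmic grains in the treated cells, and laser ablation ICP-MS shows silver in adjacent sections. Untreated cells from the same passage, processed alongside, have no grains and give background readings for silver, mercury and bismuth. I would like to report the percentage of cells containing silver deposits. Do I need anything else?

Grains like these form when a tiny metal deposit catalyses the growth of silver from the developer until it becomes visible. Deposits of silver, mercury or bismuth can all start that process, and the finished grains look alike. The ablation map comes from a separate measurement, in which material is removed by the laser and its elements are counted regardless of chemical form.

That difference causes trouble in specimens with an unknown exposure history, such as adult human brain. The map may show silver in a form that never develops, while the grains grow on mercury too scarce to map. In that setting you would strip silver from an adjacent section with potassium cyanide and stain again before naming the grains.

Your cells grew in defined medium, and silver is the only thing you added. Their untreated counterparts have no grains. There is no competing source of deposits, so the ordinary reading holds and the cyanide step is unnecessary.

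You can finish the figure in the usual way.

1. Confirm that treated and untreated sections had the same development time, since overdevelopment can produce background grains.
2. Fix a scoring rule before counting, such as at least ten grains per cell.
3. Code the slides and choose fields systematically, avoiding folds and cut edges.
4. For each flask, divide the positive cells by all cells counted and multiply by 100. Summarise across independent cultures.
5. Show the silver-107 map from an undeveloped section, since the developer itself adds silver. Put the untreated pellet beside it on the same scale.

Call the result the percentage of cells with stainable silver deposits. That wording claims neither a total silver content nor that the particles remain intact, which would require other measurements. If a lightly stained patch looks blank on the map, it probably holds less silver than ablation can detect, and your label still stands.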